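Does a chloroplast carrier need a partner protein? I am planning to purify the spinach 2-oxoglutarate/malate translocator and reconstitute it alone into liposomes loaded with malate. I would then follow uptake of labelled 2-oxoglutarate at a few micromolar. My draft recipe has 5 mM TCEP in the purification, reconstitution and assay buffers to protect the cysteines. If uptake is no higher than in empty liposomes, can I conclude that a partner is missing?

You could be blaming a missing partner for something your buffer did. In liposomes, 5 mM TCEP wipes out succinate uptake by the cysteine-free bacterial transporter VcINDY. Whether your spinach carrier shares that sensitivity needs checking.

Measure your finished buffer's pH. Then carry protein from purification through assay with and without neutralised TCEP, matching pH, sodium and potassium, and compare initial uptake against empty liposomes. If both preparations are active and agree, keep the neutralised TCEP. If it suppresses uptake, retest with less or with β-mercaptoethanol, and choose a buffer that preserves transport.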